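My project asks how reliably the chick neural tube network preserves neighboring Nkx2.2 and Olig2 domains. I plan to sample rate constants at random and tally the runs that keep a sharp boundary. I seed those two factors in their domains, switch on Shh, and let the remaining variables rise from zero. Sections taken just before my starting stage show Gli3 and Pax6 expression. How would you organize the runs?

Give the tissue its existing regulators first. With Gli3 and Pax6 initially missing, Nkx2.2 can escape repression and take over cells, so parameters capable of keeping the boundary get scored as failures.

List everything already expressed, including Gli3's repressor form. Separately for each sample, find that subnetwork's steady state without Shh by root finding from several guesses. Start cells there, except where a seeded factor shuts a gene off, as Nkx2.2 does Pax6.

The benefit is unmeasured for your model, and steady state only approximates early tissue, so report tallies from both starts.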